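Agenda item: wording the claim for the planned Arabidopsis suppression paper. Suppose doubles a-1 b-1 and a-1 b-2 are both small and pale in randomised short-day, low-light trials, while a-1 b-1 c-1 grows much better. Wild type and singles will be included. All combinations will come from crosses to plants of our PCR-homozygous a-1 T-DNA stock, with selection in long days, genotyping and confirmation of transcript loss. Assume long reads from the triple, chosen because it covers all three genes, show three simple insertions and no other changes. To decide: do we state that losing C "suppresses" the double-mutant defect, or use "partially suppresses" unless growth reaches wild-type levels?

Comparing a double mutant with a triple demonstrates suppression when the lines differ, in every relevant respect, only at the third gene. Independent alleles normally support that assumption because they come with independent backgrounds. Here b-1 and b-2 provide that protection for B, but both doubles descend from the same a-1 stock. PCR homozygosity establishes uniformity at A alone, and T-DNA stocks can carry additional insertions or other lesions that are still segregating.

Such a lesion could become fixed in both doubles yet be absent from the triple, through different parent plants or ordinary segregation. If it lay near C, selecting c-1 would actually favour its loss. A defect expressed mainly in short days and low light would go unnoticed during long-day selection. The result would be two small, pale doubles and a healthier triple, without C playing any part.

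The planned controls leave this possibility open. Randomisation deals with position effects, and transcript loss confirms the intended knockouts. A healthy a-1 single helps only if it carries the same lesion and that lesion acts without loss of B. Most importantly, clean long reads from the triple are expected under both explanations. The triple covers all three intended insertions, but an unwanted cause of poor growth would be found in the sick doubles, which have not been sequenced. This is a risk rather than a demonstrated artefact, but adding "partially" does nothing to address it, since that word qualifies the size of the effect while still attributing it to C.

The claim should therefore wait for sequencing of the two double lines used in the trials, compared with the triple for insertions, rearrangements and small variants. If they carry no plausible additional lesion, write "suppresses" for wild-type growth and "partially suppresses" for incomplete recovery, giving the effect size. If they carry a candidate that the triple lacks, derive doubles free of it and repeat the comparison, claiming suppression only if the defect persists and c-1 still relieves it.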